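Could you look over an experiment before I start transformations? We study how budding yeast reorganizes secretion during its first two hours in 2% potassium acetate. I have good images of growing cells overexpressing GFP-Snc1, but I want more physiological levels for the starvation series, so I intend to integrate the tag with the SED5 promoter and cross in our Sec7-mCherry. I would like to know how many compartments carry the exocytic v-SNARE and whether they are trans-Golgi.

Keep the promoter, but make SNC2 your main target. Your current images owe much of their brightness to overexpression. Once you lower Snc1 and starve the cells, hardly any will retain foci, even with tandem GFP, and you will badly undercount compartments. Snc2 stays easy to see.

1. Insert one N-terminal GFP with that promoter at the SNC2 locus. Make your planned SNC1 strain as well, since the contrast has not been established across backgrounds.
2. Cross in Drs2 bearing three C-terminal mCherry copies. It is an integral membrane protein. Starvation dislodges some peripheral Golgi proteins, so Sec7 would have to be validated first.
3. Inspect unstarved cells, where Snc2 should mark internal structures and the necks of large buds.
4. Image soon after the shift and again at two hours, repeating whole-cell stacks about every ten seconds. Expect several small Drs2 puncta to become about two larger ones, with slightly fewer later.
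5. Establish what proportion of cells have green foci and red foci, count them, and then measure overlap. Call the Snc2 compartments trans-Golgi only once your own images confirm the match.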